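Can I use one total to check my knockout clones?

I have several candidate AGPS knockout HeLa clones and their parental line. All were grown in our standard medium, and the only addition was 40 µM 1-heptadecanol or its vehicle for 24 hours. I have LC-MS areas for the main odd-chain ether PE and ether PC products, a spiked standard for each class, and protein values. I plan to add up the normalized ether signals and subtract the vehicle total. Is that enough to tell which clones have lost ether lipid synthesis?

Best answer: Yes, your total will answer that question.

Pooling causes trouble when cells also receive extra fatty acid. In HeLa cells, palmitate markedly lowers labeled ether PC in the wild type. In cells lacking peroxisomal beta-oxidation, it restores ether PE almost fully while ether PC stays put. A total then blurs the rescue, which has to be judged from PE(O-39:7) separately.

Your cells received only heptadecanol or vehicle. Without added fatty acid, both classes reveal a synthesis defect, so adding them will not hide the loss of AGPS.

Go ahead as planned. Divide each area by the area of its class standard, multiply by the standard amount, and divide by mg protein. Add the ether species, subtract the matching vehicle total, and compare each clone with the parental line in arbitrary units. Leave out odd-chain diacyl lipids, since cells make those without peroxisomes. A clone that has lost AGPS activity should show almost no incorporation above its vehicle background.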